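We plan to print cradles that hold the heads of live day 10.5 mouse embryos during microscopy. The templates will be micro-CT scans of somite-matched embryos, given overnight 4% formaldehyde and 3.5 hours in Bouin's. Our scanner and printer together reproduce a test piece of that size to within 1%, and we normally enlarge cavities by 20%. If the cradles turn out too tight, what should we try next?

Most people would blame printing tolerance, but your test piece rules out an error large enough to matter. I'd look instead at the use of a preserved object as the pattern for a living one. Processing can draw soft material into new dimensions while leaving it convincingly organised. Resin-embedded muscle, for example, can keep a filament lattice regular enough to give X-ray peaks, though its spacing has narrowed considerably. Your templates may similarly be orderly miniatures, which the printer would faithfully copy.

Bouin's can reduce these heads by 26–27% in linear size, probably by dehydration, so the usual allowance of 10–20% is insufficient. Your enlargement would bring a cavity to only about 88% of the living head. Try dividing the original dimensions by 0.735, an increase of about 36%, and then add clearance. That assumes equal contraction along all axes, and labs don't all see the same loss, so verify it on submerged embryos photographed before fixation, afterwards and following the scan.

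If the cradles still pinch in places, make new templates using overnight 4% formaldehyde with 5% glutaraldehyde and an hour in iodinated contrast agent. Glutaraldehyde mixtures sacrifice only about 2–8% of size, but heads can still deform while scanned in air, so compare their outlines with the fresh photographs before printing.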